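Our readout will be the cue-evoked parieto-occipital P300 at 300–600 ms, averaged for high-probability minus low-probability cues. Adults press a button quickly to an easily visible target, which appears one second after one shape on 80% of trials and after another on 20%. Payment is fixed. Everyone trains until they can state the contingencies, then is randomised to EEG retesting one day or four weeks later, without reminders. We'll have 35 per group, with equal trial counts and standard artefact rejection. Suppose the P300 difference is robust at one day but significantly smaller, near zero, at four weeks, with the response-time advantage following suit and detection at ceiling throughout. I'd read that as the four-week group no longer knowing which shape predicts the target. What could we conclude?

I have randomised groups trained to the same criterion, so initial learning shouldn't differ systematically. Equal trial counts make unequal averaging noise less of a concern. Latency jitter could flatten a P300, but wouldn't by itself remove the response-time advantage. Ceiling detection shows that people still see and respond to the target. So I'd accept that the cues have less influence at four weeks.

Does that require lost knowledge? Both measures depend on people attending to the shapes and using them to anticipate the target, though results differ between labs on whether the P300 difference tracks cue use. Yet the target is easy to see and payment is fixed, so simply waiting for it costs almost nothing. One day after training, using the shapes may still feel like part of the job. Four weeks later, without reminders, someone could remember exactly which shape predicts the target and just press when it appears. That person would give me the whole pattern, as would someone who had forgotten.

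The response times therefore can't independently confirm forgetting, and ceiling detection doesn't establish attention to the cues. Knowledge was measured directly only at the end of training, before the interval that matters.

I need to ask about it at retest. Asking afterwards would mix retention with relearning from the 80% and 20% trials. Asking beforehand might renew attention to the cues and alter the EEG effect, but that cost is worth accepting if the claim is about knowing. Chance-level answers at four weeks would support loss of explicit knowledge, while accurate answers with a flat P300 difference would indicate knowledge retained but unused.

As designed, I'd conclude only that cue-related neural and behavioural differentiation is weaker after four weeks. To test forgetting, I'd add a forced-choice question about which shape predicts the target, without feedback, just before retesting in both groups.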